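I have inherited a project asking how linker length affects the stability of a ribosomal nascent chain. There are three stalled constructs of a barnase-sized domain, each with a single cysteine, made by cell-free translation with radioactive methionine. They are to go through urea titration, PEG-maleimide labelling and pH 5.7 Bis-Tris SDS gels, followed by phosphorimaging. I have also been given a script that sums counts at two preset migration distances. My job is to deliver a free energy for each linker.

Before anything else, I must locate peptidyl-tRNA at every urea concentration, with RNase A digests alongside. SDS does not guarantee a constant position, because this species can run faster after incubation in intermediate urea. The script could lose counts in just those lanes and give me a false difference between linkers.

For each construct, I will run a series without PEG-maleimide, splitting the samples after incubation and digesting one portion. The digests should lie level at the free-chain position. If they do while the undigested bands sag, the movement depends on tRNA, and I must not interpret it as clipping or a folding transition. If they do not, I will look into incomplete digestion, proteolysis and gel distortion.

This behaviour is known from a single protein system, with no established mechanism. My own gels will have to tell me how far the band moves, over what range, and whether it returns at high urea. I will then change the script to accept separate boxes for each lane and check that the species stay apart.

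The folding information comes from intensities. I need to confirm that the cysteine is buried when folded and outside the tunnel with all three linkers. Samples get at least two hours in urea at 10 °C, ten minutes with 2 mM PEG-maleimide, and then excess DTT. Using unsaturated exposures, I will compute f = labelled/(labelled + unlabelled).

I will fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT]. The folded baseline is a, the amplitude is b, and the midpoint is C. I will fix the denaturant dependence m at the isolated domain's value, assuming the ribosome leaves it unchanged, and report mC as the unfolding free energy.

Ribosomes dissociate in urea, and seeing peptidyl-tRNA does not prove them intact, so I will stay below about 3 M. For validation, I will compare labelling with circular dichroism on the isolated domain and check that a very long linker approaches its stability.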